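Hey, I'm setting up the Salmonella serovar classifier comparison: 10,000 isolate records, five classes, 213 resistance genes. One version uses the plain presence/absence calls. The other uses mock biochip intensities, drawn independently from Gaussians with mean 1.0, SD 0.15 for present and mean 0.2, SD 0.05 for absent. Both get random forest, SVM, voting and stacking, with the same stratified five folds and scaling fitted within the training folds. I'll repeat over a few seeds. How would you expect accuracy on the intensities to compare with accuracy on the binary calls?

Let's follow one gene call through the pipeline. It starts as 0 or 1 and becomes a draw near 0.2 or 1.0. Because the draw depends only on that call, we add no serovar information. Do we lose any? A threshold at 0.4 sits four standard deviations from each mean, so we would misread about three calls in 100,000, or roughly 70 among 2.13 million. Over 99% of isolates keep a perfectly recoverable profile.

Could this depend heavily on the chosen means and noise? We would need substantial overlap, and even doubling both standard deviations gives only about 2% miscalls. A much noisier chip could behave differently, but your settings are far from that regime.

Next we scale, which inflates the background noise in nearly empty columns. A gene's signal variance is about 0.64 times its prevalence, against a background variance of 0.0025, so noise dominates below roughly 0.4% prevalence. Many such columns could blur the SVM's distances, and the forest can spend some splits on noise. However, the common genes that should carry most of the serovar information remain sharply separated, so we expect only a small cost.

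We should therefore see about the same accuracy on both versions, with intensities equal or slightly lower, roughly within a point or two and with the SVM most likely to slip. Voting and stacking should track their base models. That agreement would show that the simulation preserves the binary information, without telling us how a real chip would perform.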